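A tool aimed at a whole population usually misses some members, and we go wrong when we interpret the result as though it had reached them all.

Consider sorting young mouse cortical neurons by where their axons go. You inject tracer into the pathway to lower brain regions, and call everything unlabelled a forebrain-projecting cell. But small injections miss the earliest-born neurons, and misfiling them can reverse the apparent birth order.

Or electroporate a gene into mast cells and measure secretion from the whole well. Cells that took up no plasmid secrete as usual, so a real effect looks feeble until a day of antibiotic selection thins them out. Each time, the missed cells distort the answer.

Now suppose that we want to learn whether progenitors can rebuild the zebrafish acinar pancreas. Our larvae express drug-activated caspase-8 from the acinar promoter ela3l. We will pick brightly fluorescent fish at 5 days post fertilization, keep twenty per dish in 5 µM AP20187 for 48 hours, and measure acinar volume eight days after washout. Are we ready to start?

Ask whom the drug will miss. Like the tracer, it probably misses cells by age, here the youngest, which have not yet switched on the transgene. Like untransfected mast cells, the survivors then contribute to our measurement. About 6% of the tissue remains and promptly expands, and we would credit its growth to progenitors. Nor can more drug weed out cells that lack the caspase.

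So we change the date. At five days this tissue is bright but still proliferating fast, and we need to wait until that slows. Treat from day seven to day nine, and loss is virtually complete, with a delayed recovery that apparently comes from ela3l-negative progenitors. Because both schedules reach similar volumes eight days after washout, also sample at two and four days, following 48 hours of EdU. Labelled acinar cells should be nearly absent.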